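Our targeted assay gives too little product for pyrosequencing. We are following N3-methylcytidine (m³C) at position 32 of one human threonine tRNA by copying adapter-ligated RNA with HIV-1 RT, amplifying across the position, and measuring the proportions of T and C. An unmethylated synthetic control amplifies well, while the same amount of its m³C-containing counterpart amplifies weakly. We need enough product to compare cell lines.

The likely cause is stalling at m³C, since truncated cDNA lacks one primer site. Try ProtoScript II for one hour at 42 °C in its own buffer with 1 mM dNTPs and 10 mM DTT. This M-MuLV derivative passes m³C while misincorporating heavily, so the T signal should remain. Being generally error-prone, or evolved for m¹A like RT-1306, does not make an enzyme better here. The advantage may vary with sequence and magnesium, so check yield and T fraction on both controls before returning to cellular RNA.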